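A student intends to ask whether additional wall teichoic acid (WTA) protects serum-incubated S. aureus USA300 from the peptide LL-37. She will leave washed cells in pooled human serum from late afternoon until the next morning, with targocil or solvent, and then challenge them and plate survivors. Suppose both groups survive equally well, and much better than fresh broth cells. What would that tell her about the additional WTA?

The usual reading would clear the extra WTA, but it assumes that targocil prevented its accumulation.

Question 1. Why is that assumption unsafe?

Answer. USA300 carries about twice its broth WTA after 16 hours in human serum. With 128 µg/ml targocil, D-alanylated WTA remains above the broth level, for unknown reasons. Both of her groups could still have enough extra polymer to protect them.

Question 2. What should she do instead?

Answer. She should include tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout, since either prevents this rise completely. Using equal cell numbers, she should compare starting, serum-only and treated extracts on a 20% native polyacrylamide gel stained with 1 mg/ml alcian blue, and by enzymatic D-alanine assay.

Question 3. When would equal survival become informative?

Answer. Serum must raise WTA, (inhibitor − broth)/(serum − broth) must be near zero, and viable counts before challenge must not have fallen. She should then count equal survival as evidence against the rise, while leaving open a role for the starting WTA.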